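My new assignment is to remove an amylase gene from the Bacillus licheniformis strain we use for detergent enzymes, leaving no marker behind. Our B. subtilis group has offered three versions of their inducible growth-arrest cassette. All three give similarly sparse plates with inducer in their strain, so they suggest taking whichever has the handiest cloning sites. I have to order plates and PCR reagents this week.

A tie in B. subtilis cannot rank these for my strain. A cassette must stay quiet without inducer and stop growth with it, and the mutations that strike that balance may not carry over. Among streptococci, one repressor residue can open a thousandfold gap between otherwise equivalent cassettes. I cannot apply that figure to Bacillus, but I should leave room for no selection at all.

I will take all three and sequence their repressors, promoters, ribosome binding sites, and toxin genes, since changes can creep in during construction. After searching our genome for the corresponding antitoxin, I will integrate each at the amylase gene and plate dilutions of several clones with and without inducer.

The uninduced count divided by the induced count, both in CFU/mL, is R. I will keep a version with normal uninduced growth and R of at least 1,000. If all sit near one, I need other variants and a second test locus.

Plates come first, then, and the PCR order waits. Given replacement frequency f, the correct fraction is about p = f/(f + 1/R), and ln(0.05)/ln(1 − p) colonies give me a 95% chance of finding one.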